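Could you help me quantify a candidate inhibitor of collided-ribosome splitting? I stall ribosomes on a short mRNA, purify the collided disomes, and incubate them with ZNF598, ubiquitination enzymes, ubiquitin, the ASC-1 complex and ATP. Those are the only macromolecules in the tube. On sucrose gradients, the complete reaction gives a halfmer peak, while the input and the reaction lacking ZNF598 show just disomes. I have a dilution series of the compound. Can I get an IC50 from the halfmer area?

Yes, the halfmer is a suitable product to measure here.

It would be a poor choice in anisomycin-treated cells, where halfmers appear even after ZNF598 is deleted, possibly because initiation complexes queue on mRNAs. Your reaction starts from purified disomes and has no initiation machinery to load extra 40S subunits. Your control without ZNF598 also shows directly that the peak depends on the enzyme.

Run a short time course and choose an incubation during which product is still accumulating roughly linearly. Keep the solvent concentration equal in all tubes. For each gradient, calculate H as the halfmer area divided by total ribosomal absorbance, using the same boundaries throughout. Percentage inhibition is then 100 × (Hvehicle − Hcompound)/(Hvehicle − Hwithout ZNF598).

Fit inhibition against log concentration with a four-parameter logistic curve, and repeat with independent disome preparations to estimate uncertainty. Check that disomes are preserved as the halfmer declines. The IC50 describes the whole reaction, so you will need a separate ubiquitination assay to learn which step the compound blocks.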